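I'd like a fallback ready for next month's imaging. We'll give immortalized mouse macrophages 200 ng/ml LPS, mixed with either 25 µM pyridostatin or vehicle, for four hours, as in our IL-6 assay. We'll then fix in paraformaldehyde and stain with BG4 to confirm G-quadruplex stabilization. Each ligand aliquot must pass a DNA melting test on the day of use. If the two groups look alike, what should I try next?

Most people would blame degraded compound, but your melting test will already have excluded a dead stock.

I would look instead at the fact that the drug is only ever examined in the company of a strong stimulus. A fixed sample reports how much of a structure remains at the end. When that structure is constantly forming and disappearing, and both treatments affect the process that supplies it, a drug can act and leave no surplus to be seen.

Here the structures are G-quadruplexes, which can fold in the single-stranded DNA opened by transcription, and LPS is a powerful transcriptional stimulus. One proposal is that pyridostatin traps them, transcription stops, and the opportunity to fold is lost. That explanation is unsettled, but the outcome in these cells is known: LPS given with or before pyridostatin removes essentially the whole BG4 increase, although co-treatment still suppresses most cytokines tested. Two matching groups could persuade you that a working ligand was inactive.

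So the thing to try, preferably from the start, is pyridostatin against vehicle with no LPS in either. Keep the same cells, 25 µM and four hours. Don't push the dose up in the mixture, because it becomes toxic above 25 µM with LPS. Measure BG4 intensity per nucleus, and divide the treated mean by the vehicle mean within each of three independent experiments. Ratios consistently above one in the unstimulated cells are your evidence of stabilization.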